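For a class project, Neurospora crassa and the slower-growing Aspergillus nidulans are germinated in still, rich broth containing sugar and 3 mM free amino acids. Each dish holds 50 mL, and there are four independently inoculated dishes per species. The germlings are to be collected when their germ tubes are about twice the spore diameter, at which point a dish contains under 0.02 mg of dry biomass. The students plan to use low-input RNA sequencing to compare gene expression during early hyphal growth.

**Question 1. When does matching cultures by appearance give a misleading comparison of nutrition?**

It misleads when the organisms have consumed much of a fixed nutrient supply. A mat in shallow, still broth can remove half the free amino acids while covering only a fifth of the surface, and can go on growing after they are gone. Since species respond differently, even equal depletion can distort a comparison. Such mats should be staged by the amino acid concentration in their spent broth divided by that in unused broth.

**Question 2. Could that be happening in these dishes?**

No, there is far too little biomass. Each dish starts with 0.050 L × 3 mmol/L = 0.15 mmol of amino acids. With at least one nitrogen atom per molecule, that supplies at least 2.1 mg of nitrogen. If the germlings are a generous 10% nitrogen by dry weight, they contain under 0.002 mg, or about a thousandth of the supply. The broth is practically fresh, so a depletion pilot and dish-by-dish assays would not change the harvest decision.

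**Question 3. How should the students proceed?**

They should match the cultures by germ tube length, as planned.

1. Use the same broth batch, temperature and lighting, with spores of similar age.
2. Find each species' germination time under the microscope, and stagger inoculation so that harvests coincide.
3. Confirm the stage in each dish and record the proportion germinated, because ungerminated spores also contribute RNA.
4. Collect the germlings quickly, including those attached to the dish, and freeze them immediately.
5. Extract RNA, check its quality, and prepare libraries in batches containing both species.
6. Compare one-to-one orthologs with each dish as a replicate, accounting for gene length, sequencing depth and multiple testing.

They can interpret the results as differences between the species during early growth in this medium.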